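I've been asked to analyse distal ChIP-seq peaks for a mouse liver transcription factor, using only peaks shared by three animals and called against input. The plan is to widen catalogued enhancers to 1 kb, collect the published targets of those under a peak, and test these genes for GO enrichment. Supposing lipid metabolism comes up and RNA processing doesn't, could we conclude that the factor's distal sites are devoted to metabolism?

Noisy peaks would be most people's objection, but input controls and agreement across three animals largely answer that.

I'm more interested in how an observation gets counted: somebody must already have published something about it. When entry depends on an unfinished reference, whatever is undocumented gets treated as nonexistent. The test loses real signal, and what survives partly reflects where people have looked.

Here, a peak with no published target contributes nothing. Hundreds could lie near RNA-processing genes and we might still call the factor a metabolic specialist. So the missing term wouldn't support that conclusion. With human peaks, link maps beat plain nearest-gene assignment only when their gaps are filled. I suspect that mouse is no different, but I'll have to check.

I'll use links where they exist and send every other distal peak to the gene with the nearest start site, so that the map covers the genome. I'll also leave the enhancers at their original boundaries. I couldn't have deduced that, but in human data widening to 1 kb hurts far more often than it helps. Poly-Enrich can adjust for the length of sequence each gene receives.

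To check, I'll score links-only, nearest-gene and combined maps on identical mouse peak sets, by F1 against each factor's own GO annotations. If the human result carries over, unwidened enhancers with the nearest-gene fallback should come first.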